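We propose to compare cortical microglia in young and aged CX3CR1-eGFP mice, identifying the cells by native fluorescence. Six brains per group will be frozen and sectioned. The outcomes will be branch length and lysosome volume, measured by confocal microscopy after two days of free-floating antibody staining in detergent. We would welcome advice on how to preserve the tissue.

A soluble label must survive processing here, so I asked whether the customary protection is needed. Bright signals are often tougher than expected, much as viability dyes in tuberculosis bacteria remain readable after formaldehyde treatment. Overlooking that matters when a needless precaution damages the measurement. In laser capture for sequencing, fixation sacrifices RNA, whereas sucrose perfusion and an overnight sucrose soak keep bright eGFP cells visible through ethanol and xylene, with RNA integrity numbers above 8.

Your outcomes, however, are both images, and no RNA will be extracted. Fine branches and organelles must stay in place through two days in detergent, which is exactly what crosslinking achieves. Perfuse with 4% paraformaldehyde, post-fix, cryoprotect and section as you normally would.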